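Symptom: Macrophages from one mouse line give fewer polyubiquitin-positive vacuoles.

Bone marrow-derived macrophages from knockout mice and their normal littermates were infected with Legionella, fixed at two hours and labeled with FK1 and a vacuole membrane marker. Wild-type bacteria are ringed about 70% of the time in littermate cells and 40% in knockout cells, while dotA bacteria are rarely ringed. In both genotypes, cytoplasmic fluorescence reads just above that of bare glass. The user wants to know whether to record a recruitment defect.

Assessment: The intact-cell comparison is sound. Falsely low counts arise when antibody bound to cytosolic polyubiquitin drowns out the vacuole rim. Here the cytoplasm of both genotypes is barely brighter than glass, which rules out that explanation.

Action: Complete the standard analysis.

1. Confirm from the image files that both genotypes were acquired with identical settings and without saturation.

2. Document the controls. Wild-type and dotA vacuoles are distinguishable in each genotype, and the littermate value falls within the 65–80% expected for these macrophages.

3. If you want a numerical record of visibility, subtract the adjacent cytosol mean from the rim mean and divide by the cytosol standard deviation. This is a general imaging measure with no validated cutoff for this assay.

4. Select vacuoles by their bacteria and membrane marker, keeping the FK1 channel hidden so that bright rings do not attract your attention.

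5. Set the positive threshold from dotA vacuoles, and apply the same rule to at least 100 vacuoles per condition in each replicate.

6. Compare percentages across independent macrophage preparations. If the difference holds, report that fewer vacuoles carry detectable polyubiquitin in the knockout at two hours.

7. Follow up possible causes, including altered timing, membrane damage or ubiquitination.

There is no need to isolate vacuoles from a postnuclear supernatant. That procedure removes cytosolic background, which these samples lack, and the extra handling can lose fragile compartments.

For later experiments: Laboratories have had mixed results with background, particularly in U937 cells, so inspect the cytosol and both bacterial controls whenever you change hosts or staining conditions. Isolation becomes necessary if diffuse staining starts to obscure the wild-type control.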